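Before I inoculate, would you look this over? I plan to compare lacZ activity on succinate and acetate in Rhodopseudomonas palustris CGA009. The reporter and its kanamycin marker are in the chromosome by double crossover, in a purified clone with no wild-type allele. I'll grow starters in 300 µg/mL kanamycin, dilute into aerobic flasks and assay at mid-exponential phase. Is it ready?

An expensive gene, several rounds of growth and a population average make me ask whether cells could leave the gene behind. Those that did would multiply faster and pull the average down.

That happens in this strain when lacZ rides on pBBR1. Kanamycin, although adequate for the same vector with mRFP, leaves fewer plasmids than chromosomes, probably because it is slow to kill empty cells. For plasmid work I would default to gentamicin and count copies in the exact construct.

But that failure needs a separate DNA molecule which a daughter can fail to inherit. Your reporter is passed on with the chromosome, and the double crossover leaves no vector duplication to loop out. Keep your kanamycin starters and run the assay as written.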